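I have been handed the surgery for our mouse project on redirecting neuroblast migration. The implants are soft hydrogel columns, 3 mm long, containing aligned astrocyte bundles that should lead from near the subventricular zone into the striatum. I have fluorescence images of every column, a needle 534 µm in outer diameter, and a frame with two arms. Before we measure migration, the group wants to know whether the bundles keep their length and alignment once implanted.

Above all, I need to keep the needle tip closed until it reaches depth. Brain can enter even a 420 µm bore and pack the contents against the plunger. Careful release cannot undo that, and loading flush just makes the column carry the load. I will use a sheath that tears open in place.

I will start with polyurethane tubing, 559 µm inside and 686 µm outside, cut to my insertion depth plus about 8 mm for gripping. The needle needs bare shaft above it so the sheath can rise. I will close one end with an electric bag sealer, trim that seal to 0.5 mm, and cut through it three times parallel to the tubing, both to vent air and to weaken it. Then I will tune the seals in a gel phantom until they withstand descent and part with an easy pull.

On the day, the column goes in with its deep end toward the tip, followed by the sterile sheath over the needle. I will open the dura, lower to full depth, and secure the needle. Next I will draw the sheath up with forceps to break the seal. With the second arm holding the plunger motionless, I will raise needle and sheath together.

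A few mice will be euthanised at once, so that degeneration cannot confuse the result. Thin sections could drag out the core, so I will take 2 mm slabs enclosing the trajectory, allow about a week per antibody step, clear them, and image by confocal. Bundle length and alignment must match my earlier pictures, however good the hydrogel looks.

The evidence is sparse, qualitative, and from axon grafts in rats, so mouse astrocytes need their own validation. I must also weigh a track roughly 65% larger in area in a small brain, and assess persistence separately.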